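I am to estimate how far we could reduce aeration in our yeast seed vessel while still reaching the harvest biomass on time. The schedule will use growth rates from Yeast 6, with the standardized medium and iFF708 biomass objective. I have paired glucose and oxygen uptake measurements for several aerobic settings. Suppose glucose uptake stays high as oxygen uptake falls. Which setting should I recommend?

The glucose-to-oxygen ratio climbs as I cut the air. At high ratios, this Yeast 6 setup overpredicts growth because of a high-flux loop through mitochondrial aspartate transport, even with both measured uptakes imposed. I would be promising too early a harvest.

Changing ATP maintenance wouldn't eliminate that loop. I'll first give `r_1117` bounds of `(0, 0)` at every setting, keeping the aspartate-glutamate exchanger open. Then I'll constrain both uptakes, maximize growth, and choose the aeration from harvest times calculated with those rates.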